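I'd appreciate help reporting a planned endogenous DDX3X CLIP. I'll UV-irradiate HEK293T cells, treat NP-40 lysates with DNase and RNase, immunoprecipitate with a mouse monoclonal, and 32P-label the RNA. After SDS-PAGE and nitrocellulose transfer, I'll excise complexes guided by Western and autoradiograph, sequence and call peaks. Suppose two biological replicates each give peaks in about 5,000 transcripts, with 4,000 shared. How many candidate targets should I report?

The sequencing responds to RNA fragments recovered from a particular region of the membrane, so the question is what could reach that region without being crosslinked to DDX3X.

RNA sticking to the antibody or beads is one possibility. To change the count materially, it would have to survive purification and form reproducible peaks in hundreds or thousands of transcripts. Here RNase trims it, denaturing SDS-PAGE separates it from protein, and nitrocellulose retains protein-bound RNA far better than free fragments. Excision then selects complexes at and just above DDX3X, which runs near 73 kDa. Some abundant RNA will persist, but this route is unlikely to supply most of the peaks.

A different crosslinked protein of similar size could survive those steps, and would recur in both replicates. It would, however, have to co-purify in amounts rivalling the directly captured DDX3X, itself an abundant RNA-binding protein. Nothing described suggests that. If DDX3X had no crosslinked RNA, the Western would remain positive, but the autoradiograph should show little signal tracking that band. A UV-dependent smear that collapses towards DDX3X with stronger RNase, and is absent with control IgG, would support the assignment.

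The overlap is 80% of each replicate, and thousands of targets are plausible for a helicase involved broadly in translation initiation. Detection favours well-expressed transcripts, so the list measures reproducible contact without establishing preferential binding or regulation.

The number to report is about 4,000 candidate DDX3X-bound transcripts, defined as having peaks in both biological replicates. The report should also give the roughly 5,000 found in each, and can list the 2,000 seen only once as lower-confidence candidates, making 6,000 in the union. It should state that the overlap is at transcript level, since shared transcripts need not have peaks at identical sites.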